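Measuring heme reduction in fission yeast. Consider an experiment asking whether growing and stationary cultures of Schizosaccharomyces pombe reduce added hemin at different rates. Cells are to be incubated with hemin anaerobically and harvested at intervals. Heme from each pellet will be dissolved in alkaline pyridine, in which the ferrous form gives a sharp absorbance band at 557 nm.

An extract is useful here only if it reflects how much heme was ferrous at harvest. The conventional reagent, 40% pyridine, suits total heme determinations, but applied to whole yeast cells it can produce a band that strengthens on standing. Reduction is then overestimated. As the behavior of fission yeast in this respect is unsettled, the work should begin with a short check.

Treat equivalent pellets with 10%, 20% and 40% pyridine in 0.2 M NaOH, deoxygenated and free of ferricyanide. Follow each extract through successive scans, together with hemin alone at the corresponding final pyridine concentration. A rise confined to extracts calls for the lowest stable concentration giving sufficient heme. A rise even at 10% suggests trying shorter contact. If hemin alone rises, try fresh reagents and less pyridine, and if signals decline, exclude oxygen.

Unless the check indicates otherwise, extract anaerobically at 10% for 1–2 minutes, remove the cells, and make the liquid up to 20% pyridine. Express the corrected A557 as a percentage of its value after dithionite, and compare cultures by how fast that percentage increases with incubation time.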